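**Testing for pigment induction across a gap**

Why would a working detector respond feebly? The enzyme Cas12a finds its DNA target more slowly when unrelated DNA is plentiful, probably because it spends time bound to near matches. The target is still there, but less enzyme is free to find it.

Likewise, enzymes anchored together on yeast fat droplets can yield less product than the best one anchored alone, probably because they vie for room. In each case, performance depends on who else is using a limited resource.

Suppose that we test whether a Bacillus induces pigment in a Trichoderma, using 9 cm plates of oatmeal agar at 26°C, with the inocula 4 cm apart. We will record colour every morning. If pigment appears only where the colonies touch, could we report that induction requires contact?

This design lets the responding population grow large while its stimulus stays limited, and a supply spread among many may satisfy none. A bacterial signal would be the counterpart of the enzyme or droplet surface, with the mass of hyphae competing for it. Only those beside the source might get enough, imitating a contact requirement. Dense growth obscures induction in Aspergillus nidulans, possibly in this way. For Trichoderma, check before reporting:

1. Keep the fungus sparse by pouring salts agar with no added carbon or nitrogen.
2. Cut two 15 mm wells, fill each with medium suited to one partner, and inoculate only these plugs.
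3. Confirm that the fungus alone spreads thinly without colouring.
4. Try several separations, looking for colour on the bacterial side before contact. If it is weak, reduce fungal density further before concluding that nothing diffuses.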